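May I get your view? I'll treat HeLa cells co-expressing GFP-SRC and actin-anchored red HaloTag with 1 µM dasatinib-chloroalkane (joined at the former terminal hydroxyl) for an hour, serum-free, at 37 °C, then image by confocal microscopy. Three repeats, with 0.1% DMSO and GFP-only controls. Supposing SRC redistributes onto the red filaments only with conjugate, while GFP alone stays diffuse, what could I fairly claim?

The linker is the first component to consider, because it could weaken dasatinib's binding or slow its entry. However, the hydroxyethylpiperazine end points out of the kinase pocket towards solvent, making it a tolerant attachment site. Dasatinib binds SRC at roughly nanomolar concentrations or below, so 1 µM leaves considerable room for lost potency, and serum-free medium avoids sequestration by albumin. More decisively, a conjugate that failed to enter or bind would give no recruitment, so the supposed result answers this concern.

The dasatinib portion also does more than tether. It inhibits several kinases, can alter adhesion and actin organisation, and can favour an open SRC conformation that accumulates at focal adhesions. Because these lie at the ends of stress fibres, some overlap with red signal could arise without HaloTag capture. To explain the result, though, this effect would have to paint SRC along the filaments in the same pattern as the anchor, which is much less likely than producing patches at their tips. Free dasatinib would separate the two effects: alone it should not reproduce the pattern, and in excess it should compete it away.

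The remaining ingredients are unlikely to create the signal. The vehicle control shares the DMSO and the hour without serum. Diffuse GFP under the same treatment argues against binding through the fluorescent tag and against red signal bleeding into the green channel.

The fair claim is that the conjugate enters living HeLa cells and recruits GFP-SRC to actin-anchored HaloTag, which is good evidence that the linked dasatinib still engages SRC in cells at 1 µM within an hour. The experiment does not measure affinity, selectivity over other kinases, inhibition of SRC signalling or engagement of endogenous SRC.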